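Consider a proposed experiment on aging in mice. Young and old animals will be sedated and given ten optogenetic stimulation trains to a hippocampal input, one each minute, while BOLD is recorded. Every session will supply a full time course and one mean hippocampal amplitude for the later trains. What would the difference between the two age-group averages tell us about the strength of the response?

In medetomidine-sedated male rats, high-frequency electrical fimbria/fornix stimulation gives brief or prolonged first hippocampal responses, with larger late responses in prolonged sessions. Suppose, without taking it as known, that these mice split similarly.

If brief sessions average B, prolonged ones B + D, and a fraction p are prolonged, the group mean is B + pD. Otherwise identical groups then differ by (p₁ − p₂)D.

So overlay normalized hippocampal traces, classify recovery before train two blind to age, and report counts. If both classes occur and D isn't clearly negligible in young controls, try comparing ages within a class, reporting the pooled difference alongside.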